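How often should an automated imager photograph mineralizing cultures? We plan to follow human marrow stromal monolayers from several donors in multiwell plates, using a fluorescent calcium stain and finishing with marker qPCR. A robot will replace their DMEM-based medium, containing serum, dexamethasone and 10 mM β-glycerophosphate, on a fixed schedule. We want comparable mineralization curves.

Daily is reasonable, but the medium matters more. Even with robotic feeding, each change drops free phosphate, which β-glycerophosphate replenishes at donor- and stage-dependent rates. Your qPCR markers shift with that dose. Sodium phosphate at 3 mM, pH 7.4, gives flatter exposure. Fluorescence also misses poor composition, so acid-extract spare wells and assay calcium and phosphate colorimetrically. A molar Ca/P well under 1.63 likely means precipitation. Experience varies from lab to lab, so verify that ratio and medium phosphate around feeds on your first plate. Load the robot with the sodium phosphate medium.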